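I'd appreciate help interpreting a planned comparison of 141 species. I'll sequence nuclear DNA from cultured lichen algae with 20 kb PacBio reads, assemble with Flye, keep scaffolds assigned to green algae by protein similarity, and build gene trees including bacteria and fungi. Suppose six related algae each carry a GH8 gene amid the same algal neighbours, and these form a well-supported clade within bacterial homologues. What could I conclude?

A 20 kb read comes from one DNA molecule and can span a gene and its neighbours, so the assembly gives direct evidence of physical linkage. Algal cultures often carry bacteria, but contaminant DNA would assemble separately or be misjoined at arbitrary positions. It would not land among the same algal genes in six independent assemblies, so contamination is not a credible explanation.

You could conclude that GH8 is a resident algal gene, most likely acquired by one horizontal transfer from a bacterium into a common ancestor of these six species and then inherited. The nesting supports the direction of transfer, while the single clade and shared position support one event.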